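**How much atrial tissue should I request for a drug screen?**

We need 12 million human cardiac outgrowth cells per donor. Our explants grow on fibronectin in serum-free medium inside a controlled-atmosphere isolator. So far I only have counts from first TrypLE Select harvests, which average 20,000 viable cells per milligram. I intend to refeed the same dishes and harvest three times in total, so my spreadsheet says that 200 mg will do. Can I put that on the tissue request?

**Best answer:** Not yet, because multiplying by three assumes that the dish stays adhesive. A single short TrypLE treatment probably strips fibronectin, and serum-free medium may offer nothing in its place. The explants keep releasing cells, but those cells fail to spread, and later harvests can fall severely.

With refeeding alone, budget only for the first harvest. Your 200 mg would cover 4 million cells, and 12 million would require 600 mg before any allowance for donor variation.

To make repeat harvests worth planning around, restore the fibronectin each time:

1. Aspirate the medium and wash with saline free of calcium and magnesium.
2. Lift the outgrowth with 1× TrypLE Select at 37°C, allowing up to about seven or eight minutes.
3. Dilute and recover the suspension, then wash out leftover enzyme while keeping the explants in place.
4. **Cover the plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes.** Start with 5 mL per 100 mm dish at 37°C. Alternatively, include 10 µg/mL in the fresh medium.
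5. Remove any coating solution and resume incubation in complete serum-free medium.
6. Repeat near confluence. Allow about a week, or as little as two to five days if you hold 5% oxygen and 37°C throughout handling.

Check that cells move outward afterward. Aggregates surrounded by empty plastic suggest an attachment problem.

Evidence for this failure is limited, it may vary with equipment, and there is no established recovery figure. Run a pilot with several donors, dividing each specimen by weight among refeeding, recoating and supplemented medium. Record viable cells per milligram through all three harvests, along with the second-to-first ratio.

For the condition you adopt, calculate:

Tissue required in mg = 12,000,000 ÷ (sum of the three measured yields per mg).

Add a margin for the spread between donors, and request that amount.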